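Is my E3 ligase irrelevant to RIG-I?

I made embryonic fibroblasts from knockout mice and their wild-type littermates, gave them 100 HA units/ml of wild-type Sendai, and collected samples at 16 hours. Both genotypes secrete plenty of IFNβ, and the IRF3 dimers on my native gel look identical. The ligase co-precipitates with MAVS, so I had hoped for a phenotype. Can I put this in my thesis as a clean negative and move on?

Best answer: Not yet. You could get that same result from cells lacking TRAF6, which does contribute. Wild-type Sendai can conceal a partial defect, however strong the induction looks. Its interferon antagonists may be responsible, but the mechanism is unsettled, and with just one adaptor as precedent nobody knows how often this happens.

The experiment that matters most is a stimulus panel. Obtain existing C- or V-deficient Sendai and run it next to wild-type virus, keeping dose and harvest time the same. Give other wells Newcastle disease virus, or transfect them with in vitro-transcribed dsRNA.

Your gel also says nothing about NF-κB or IRF7. Add an IL-6 ELISA, and follow up a drop with an NF-κB DNA-binding assay. For IRF7, measure non-α4 IFNα mRNA over a time course, plus IFNα protein. Sample early, because the mRNA difference can flip by 24 hours.

If something falls, put the ligase back to test rescue, and see whether the knockout restricts viral replication less well. If nothing does, you can defend "dispensable in these fibroblasts", allowing for redundancy.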